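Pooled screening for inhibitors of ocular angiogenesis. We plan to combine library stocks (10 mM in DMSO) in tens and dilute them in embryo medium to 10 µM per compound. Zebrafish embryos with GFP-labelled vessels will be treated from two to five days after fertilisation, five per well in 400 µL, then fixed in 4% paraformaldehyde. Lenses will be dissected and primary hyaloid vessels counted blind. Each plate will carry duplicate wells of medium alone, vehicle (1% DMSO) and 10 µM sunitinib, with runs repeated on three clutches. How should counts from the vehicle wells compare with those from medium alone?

Each stock is diluted a thousandfold, so ten compounds bring in 1% DMSO and your vehicle matches the pools. The question is whether three days in that much solvent could reduce hyaloid vessel formation by itself.

DMSO does enter embryos readily, and at high enough concentrations it causes oedema, poor circulation and delayed growth, any of which could affect the eye. However, those effects generally become prominent at roughly 2% and above, and 1% is a commonly tolerated screening concentration. By two days, your embryos have also completed early patterning and hyaloid vessels have already reached the lens. To mimic an inhibitor, the solvent would have to remove or prevent one or more of the few primary vessels in a typical eye. Subtle changes in behaviour or gene expression are plausible at 1%, but an anatomical loss of that size is unlikely.

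Evaporation from 400 µL could raise the concentration, particularly in edge wells. You would need to lose about half the water to reach 2%, though, which is far more than a covered, humidified plate should lose in three days.

I would expect the vehicle counts to be essentially the same as those in medium alone, with normal vessel patterns in both and clearly fewer primary vessels with sunitinib. Keep the design as it is, and express pool and sunitinib counts relative to the vehicle wells on the same plate. Your medium-only wells already provide the check on solvent tolerance in each clutch, so there is no need to lower the DMSO or shrink the pools.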